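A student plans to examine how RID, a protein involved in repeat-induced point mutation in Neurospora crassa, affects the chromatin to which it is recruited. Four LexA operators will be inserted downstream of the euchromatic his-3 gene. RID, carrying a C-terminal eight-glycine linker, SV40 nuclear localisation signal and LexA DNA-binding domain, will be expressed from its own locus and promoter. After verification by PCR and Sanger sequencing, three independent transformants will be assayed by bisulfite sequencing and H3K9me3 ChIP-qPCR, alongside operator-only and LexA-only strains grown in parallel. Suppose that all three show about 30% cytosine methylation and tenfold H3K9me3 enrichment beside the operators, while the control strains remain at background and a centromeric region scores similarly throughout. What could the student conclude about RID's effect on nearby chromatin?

Let's start with what each comparison removes. The operator-only strain tells us that the inserted sequence does not attract these marks by itself, and the LexA-only control argues against an effect of the DNA-binding domain. The similar centromeric signal shows that the ChIP worked comparably across strains. With three independent transformants agreeing, we are unlikely to be looking at an integration accident.

We should ask whether RID could have mutated the region first, because the AT-rich DNA left by repeat-induced point mutation is itself a signal for H3K9me3 and cytosine methylation in Neurospora. That would require an appreciable load of mutations. But the process operates in the premeiotic stage of a cross, and we are examining sequence-verified transformants with no cross described. The short operators are also poor substrates for it. Mutation is therefore an unlikely explanation, and any C-to-T changes would read as unmethylated cytosines in the bisulfite assay, so they would not directly create the 30% signal.

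We might also wonder whether the fusion behaves unnaturally. It has an added localisation signal and is held at one site, although its own promoter makes gross overexpression unlikely. This limits what we can say about where native RID normally acts, but our question is what RID does once recruited, and tethering tests exactly that. Both marks appear well above the controls in two physically different assays.

So we can conclude that recruiting RID is sufficient, in these cells, to induce local DNA methylation and H3K9me3, the hallmarks of heterochromatin, at a normally euchromatic site. That does not establish that RID itself methylates the DNA, since it could recruit the DIM-5 pathway, with HP1 then bringing in the DIM-2 methyltransferase. Repeating the tethering in dim-5 and dim-2 mutants would address that mechanism, but the conclusion about nearby chromatin stands without it.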